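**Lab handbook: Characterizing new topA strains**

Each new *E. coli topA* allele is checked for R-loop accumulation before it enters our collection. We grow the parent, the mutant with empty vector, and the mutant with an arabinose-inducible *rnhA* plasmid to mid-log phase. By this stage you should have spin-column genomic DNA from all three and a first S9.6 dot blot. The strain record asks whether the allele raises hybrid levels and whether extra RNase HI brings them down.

Leave the record open until you finish these steps. Double-stranded RNA can escape RNase A, bind S9.6 and decline upon *rnhA* induction, so even a convincing rescue is ambiguous.

1. Use matched preparations made with half the usual RNase A, because excess can damage hybrids.
2. Dispense two 300 ng portions per strain in RNase III buffer. Contamination varies, so each strain supplies its own background.
3. **Give both portions about 2 units of RNase III, and give one RNase H as well.** The first enzyme clears duplex RNA, while the second identifies hybrids.
4. Hold at 37°C for three hours, then phenol/chloroform extract and ethanol precipitate to remove the enzymes.
5. Spot half of each on a single membrane so that probing is uniform.
6. Record the RNase III spot minus its doubly digested partner, since only this loss represents hybrid.
7. Repeat with longer digestion if the partner is not nearly blank, as digestion may be incomplete.

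Treat the values as approximate. Rare or short-lived R-loops can go undetected.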